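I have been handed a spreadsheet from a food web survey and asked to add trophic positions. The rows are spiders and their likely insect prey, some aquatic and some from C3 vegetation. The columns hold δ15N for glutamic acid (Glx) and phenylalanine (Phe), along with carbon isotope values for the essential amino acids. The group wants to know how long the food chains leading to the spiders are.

My instinct is to copy one formula down the column: 1 + (Δ − β) / 7.64, where Δ is Glx minus Phe and β is that difference in producers. That suits the insects. Spiders, however, appear to raise Δ by about 1.9‰ instead of 7.6‰, so one living on strict herbivores would read 2.25 when it belongs at 3. Every chain would look three quarters of a link too short.

Could I swap the divisor for 1.9? No, that would inflate all the normal steps underneath. I need to remove the spider's contribution and count it as one whole level, so the spider rows get 2 + (Δ − β − 1.89) / 7.64.

For each row, I will estimate the algal share of protein, f, from carbon and take β = 3.4f − 8.4(1 − f).

Support for 1.89 is thin. Within each energy channel, I will subtract the lowest prey's Δ from the spiders' Δ for a noisy upper bound on it. I should also warn the group that chains will still be undercounted wherever spiders eat spiders.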